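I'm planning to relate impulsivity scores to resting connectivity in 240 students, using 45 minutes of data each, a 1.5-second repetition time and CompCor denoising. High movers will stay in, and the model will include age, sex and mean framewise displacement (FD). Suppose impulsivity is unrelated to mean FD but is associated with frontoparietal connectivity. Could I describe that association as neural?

Not on that evidence alone. You would be clearing a nuisance with many properties after examining just one of them. A trait can be unrelated to how much of a disturbance there is and still track how it is distributed in time. Regression on the amount then leaves that link intact.

Impulsive students might, for instance, make occasional abrupt movements while others shift gently throughout. Their averages could agree, and the resulting artifact would be credited to impulsivity. That is only a possibility, and a motion effect could equally be hiding part of a real association.

Head motion varies reproducibly in spikiness, spectrum and autocorrelation as well as size, and these can relate to connectivity. For every run, describe the FD distribution, including its skewness, maximum and gamma fit, then add wavelet measures of slow and fast variance and Hurst estimates of persistence. Average each feature within participants, standardize, and extract principal components. Test impulsivity against these and against the separate features.

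Start with five components as covariates. Increase the number until a permutation test, using partial least squares, no longer finds that the features predict residual connectivity. Present the association under both adjustments, and if it persists, claim only that it withstands the motion features you measured.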